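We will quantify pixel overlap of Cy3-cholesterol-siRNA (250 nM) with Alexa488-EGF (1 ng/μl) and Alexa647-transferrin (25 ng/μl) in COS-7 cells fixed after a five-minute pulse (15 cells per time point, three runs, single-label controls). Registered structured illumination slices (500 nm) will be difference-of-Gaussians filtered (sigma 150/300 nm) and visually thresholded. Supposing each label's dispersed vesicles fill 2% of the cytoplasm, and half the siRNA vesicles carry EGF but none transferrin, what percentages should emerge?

The natural measure is the percentage of siRNA-positive pixels that are also positive for each marker. Some will coincide by chance, but a marker dispersed over 2% of the cytoplasm should cover only about 2% of unrelated siRNA pixels. Mimicking 50% overlap would require roughly 25-fold greater local coverage. Perinuclear crowding or diffuse haze could raise the baseline, but these vesicles are dispersed, the slices are thin, and the filter removes broad background. Shifting one channel within the cytoplasm would provide a direct estimate of chance overlap.

Visual thresholding also affects the result, because two labels in one vesicle may give slightly different outlines. With registered channels, this should trim the true overlap without approaching the loss needed to erase the difference between markers.

About 50% of siRNA pixels should therefore overlap EGF, and about 2% should overlap transferrin. The ideal EGF figure is 51%, comprising 50% from shared vesicles plus 2% of the remaining half, and imperfectly matched outlines may bring it somewhat lower. The EGF value reflects real sharing of vesicles, while the transferrin value represents chance.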